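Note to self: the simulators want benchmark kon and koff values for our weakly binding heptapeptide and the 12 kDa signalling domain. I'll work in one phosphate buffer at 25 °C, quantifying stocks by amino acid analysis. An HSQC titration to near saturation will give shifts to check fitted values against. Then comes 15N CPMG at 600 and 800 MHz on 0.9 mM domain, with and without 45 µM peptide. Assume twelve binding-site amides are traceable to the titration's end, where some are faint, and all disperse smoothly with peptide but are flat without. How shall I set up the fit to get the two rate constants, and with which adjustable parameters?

Peaks that can be followed through a titration suggest fast to intermediate exchange. Toward the fast limit, CPMG determines the exchange rate, kex, but gives only the product of the populations and the squared shift difference. An excellent fit could therefore return the wrong bound fraction, offset by wrong shifts, even with two fields. The titration shifts are needed as inputs. Moreover, the bound fraction cannot exceed 5%, and free peptide is 45 µM minus the bound concentration, potentially a small difference that would make kon very unstable.

Smooth dispersion with the expected amplitude could also have another source. Flat profiles without peptide exclude detectable exchange in the free domain, but say nothing about motion within the complex, which would likewise appear only on adding peptide. The faint endpoint peaks make that a real risk. They may simply reflect residual binding exchange short of saturation, but if the complex interconverts between conformations, a two-state fit could report a mixed rate as koff. Conversely, a poor fit could arise merely from treating the last titration point as fully bound, so the shifts must be extrapolated to saturation.

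Fit the titration with the quadratic binding equation to obtain Kd and the limiting nitrogen shift differences. Fix those shifts, and calculate the bound fraction from Kd and the measured concentrations. Then fit all twelve amides at both fields with the two-state Bloch-McConnell equations, adjusting only one global koff and a baseline R2 for each residue at each field. Here kex equals koff divided by the free domain fraction. Derive kon as koff/Kd, propagating the titration and concentration errors.

Before releasing the values, record CPMG on the titration's endpoint sample. Simple binding predicts much faster exchange there, about ten times koff at 90% saturation. If the fitted model predicts that sample's broadening and dispersion, report the two constants. If substantial excess remains, fit both samples with a second bound state and tell the simulators that the rates are model-dependent and unsuitable as a two-state benchmark.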